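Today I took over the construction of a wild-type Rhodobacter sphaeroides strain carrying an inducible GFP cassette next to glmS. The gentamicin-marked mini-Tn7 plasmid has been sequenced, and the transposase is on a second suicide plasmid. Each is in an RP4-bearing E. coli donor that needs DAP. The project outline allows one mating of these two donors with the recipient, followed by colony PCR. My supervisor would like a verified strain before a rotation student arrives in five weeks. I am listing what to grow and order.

First I must get a fourth strain, a DAP-dependent E. coli carrying the RP4 helper pEVS104, and put it in the very first mating. The outline's three strains can yield no colonies in wild-type Rhodobacter. Having RP4 in both donors does not replace the helper, though why it helps remains unknown.

I should also order a pBBR1 plasmid with constitutive tnsABCD today. A recipient that makes transposase in advance gives substantially more integrants, probably because the incoming suicide plasmid does not express it for long enough. Building that recipient takes an extra round, so I will do it alongside the first attempt.

For the four-strain mating, I need washed cells at OD600 3. Each tube gets 1 mL of recipient, 200 µL of the transposase strain, and 400 µL apiece of the GFP donor and helper. I will spin them at 4,000 × g and spot them onto DAP plates with no antibiotic. Conditions for this species are not well established, so I will keep several spots at 30°C for four hours and several overnight.

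Each spot then goes into 1 mL of medium. Dilutions and the concentrated leftovers go onto Sistrom's agar with gentamicin and no DAP, and further dilutions go onto antibiotic-free Sistrom's agar. Dividing resistant CFU by total recipient CFU will tell me how much to plate next time.

If that gives too little, I will grow the pBBR1 recipient under selection, using 25 µg/mL spectinomycin for a spectinomycin-marked version, and mate the transposon into it. A day of unselected growth should cure about a third of the cells, so patching twenty colonies ought to find one that keeps gentamicin resistance and has lost the plasmid marker.

Before handing anything over, I will confirm the junction by PCR, test GFP induction, and check growth against the parent in the student's medium.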